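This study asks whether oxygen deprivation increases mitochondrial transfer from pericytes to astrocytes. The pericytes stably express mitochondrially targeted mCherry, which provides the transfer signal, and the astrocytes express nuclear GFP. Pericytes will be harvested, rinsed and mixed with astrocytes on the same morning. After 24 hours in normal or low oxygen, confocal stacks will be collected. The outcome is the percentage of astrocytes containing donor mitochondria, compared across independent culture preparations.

Score an astrocyte as positive only when discrete mCherry-labeled mitochondria lie inside it in three dimensions. A pericyte process lying across an astrocyte can look internal in a flat projection, so every candidate will be checked in orthogonal views.

Same-day mixing causes trouble when donors are stained with MitoTracker. They continue to release dye, which labels the recipients' own mitochondria, so they need about a day in dye-free medium first. These pericytes make their label as a protein that is imported into mitochondria. There is no loaded dye to wash out, and the schedule will proceed as proposed.

1. Count both populations and plate them at 1:1, using the same total density in every well. Divide each preparation between the two oxygen conditions.
2. Include astrocyte-only wells in both conditions to measure autofluorescence, and pericyte-only wells to confirm that donor mitochondria remain clearly visible.
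3. At 24 hours, fix the cultures and counterstain for an astrocyte marker in a separate channel to outline the cells. Acquire stacks at preselected positions with identical settings.
4. Set the detection threshold from the astrocyte-only wells before viewing any co-cultures.
5. Code the files so that the scorer does not know the condition. Identify recipients by their GFP nuclei, and record any excluded because their boundaries cannot be resolved.
6. For each preparation and condition, calculate transfer as 100 × positive astrocytes / astrocytes scored.
7. Subtract the normal-oxygen percentage from the low-oxygen percentage within each preparation. Report the mean paired difference and its 95% confidence interval, treating preparations as the replicates.
8. Report final donor and recipient counts alongside the result, because unequal survival could change the opportunity for transfer.

A positive difference whose interval excludes zero will be read as evidence that more astrocytes acquire pericyte mitochondria under low oxygen.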